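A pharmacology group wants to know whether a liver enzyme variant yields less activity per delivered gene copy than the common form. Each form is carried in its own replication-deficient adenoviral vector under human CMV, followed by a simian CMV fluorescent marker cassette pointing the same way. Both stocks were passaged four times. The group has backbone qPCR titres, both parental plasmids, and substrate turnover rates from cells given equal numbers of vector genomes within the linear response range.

Start with what the titre counts. During growth, these promoters can recombine despite only about 61% identity. Each deleted genome keeps its backbone, a hybrid promoter and the marker, but loses the enzyme gene.

With I intact and D deleted genomes, backbone PCR measures b(I + D), while PCR inside the enzyme gene measures aI, where a and b are assay response factors. The plasmid contains both targets equally, so its ratio is a/b. Dividing cancels these factors:

f = (gene/backbone in virus) ÷ (gene/backbone in plasmid) = I/(I + D).

Other rearrangements could preserve the amplicon, making f an upper bound on intactness. Measure it in each purified stock actually used. At equal backbone doses, it follows that:

Relative activity per copy = (variant rate/common rate) × (f for common/f for variant).

Without this correction, unequal deletion looks like an enzyme difference. Loss can be nearly complete within three passages, although evidence is too sparse to predict f. If either stock is substantially deleted, rebuild both with CMV and unrelated EF1α, using different polyadenylation signals, then verify them and repeat the comparison.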